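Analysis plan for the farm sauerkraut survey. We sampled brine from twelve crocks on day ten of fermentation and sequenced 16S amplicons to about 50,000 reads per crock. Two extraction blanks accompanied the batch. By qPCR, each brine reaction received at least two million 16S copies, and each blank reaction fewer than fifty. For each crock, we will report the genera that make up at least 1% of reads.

The usual first move is to look over the blanks and then list the genera above the reporting threshold. That is the right approach here.

It becomes unreliable when samples hold so little bacterial DNA that reagent molecules win a visible share of the reads. Contaminants at around one copy per PCR then turn up in some tubes and miss the blanks. Such samples must be judged against a dominant contaminant within each sample, or through replicate PCRs.

Our reactions each received at least two million copies. A genus at 1% corresponds to roughly 20,000 templates or more, whereas the entire reagent background is under fifty. Neither that background nor an occasional stray molecule could approach the threshold. We will therefore proceed as usual.

1. We will trim primers, filter reads by quality, denoise them and remove chimeras, so that technical errors are not counted as organisms.
2. We will discard clusters with fewer than 50 reads, assign taxonomy and sum the counts by genus.
3. We will inspect both blanks for signs of a handling error. A major brine genus will not be deleted merely because it appears in a blank, since a trace of DNA can pass from a rich sample into an empty tube.
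4. We will divide each genus count by its crock's total retained reads.
5. We will report all genera at or above 1%, and pool the remainder as "other". One PCR per crock is sufficient, with no additional contaminant-based cutoff.
6. We will supply the qPCR values and blank profiles with the results, so that readers can see the margin for themselves.

The percentages will describe shares of reads, which need not equal shares of cells. The blanks do not cover bacteria introduced during collection, and they cannot exclude transfer between brine samples.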